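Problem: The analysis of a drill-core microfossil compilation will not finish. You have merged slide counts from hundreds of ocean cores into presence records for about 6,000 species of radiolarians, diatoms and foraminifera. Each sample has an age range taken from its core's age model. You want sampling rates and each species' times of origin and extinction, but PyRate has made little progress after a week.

Switch to Gibbs sampling of origination and extinction times, and leave out -mG, the option for Gamma-distributed preservation differences among lineages. That option is tempting because some skeletons dissolve more readily than others. On large datasets, however, the combination can converge falsely, probably through poor mixing. Each run looks settled, yet different runs give very different preservation rates. How often this happens is unknown, so check your own output.

1. Build ten age-randomised replicates, giving all records from one sample the same drawn age.
2. Choose the preservation model with -PPmodeltest, and set -pP 1.5 0.
3. Run 10 million iterations, discard 10%, and extend until all effective sample sizes exceed 200.
4. Overlay the replicates' preservation rates before combining them. If they differ widely, run independent chains on identical ages. Continued disagreement implicates the sampler.
5. On a manageable subset, confirm that Gibbs and default Metropolis-Hastings estimates nearly coincide, as they should without -mG.

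Report that species were assumed to preserve equally well. If selective dissolution matters to your question, explore -mG on smaller subsets using Metropolis-Hastings.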